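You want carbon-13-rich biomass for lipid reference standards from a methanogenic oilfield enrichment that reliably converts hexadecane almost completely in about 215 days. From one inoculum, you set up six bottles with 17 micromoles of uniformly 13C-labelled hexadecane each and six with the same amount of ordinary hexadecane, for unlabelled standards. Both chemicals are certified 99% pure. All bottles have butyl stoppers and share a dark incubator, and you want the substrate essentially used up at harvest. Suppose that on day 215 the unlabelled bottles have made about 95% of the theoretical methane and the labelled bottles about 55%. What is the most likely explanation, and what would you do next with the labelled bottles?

Hexadecane yields about 12.25 moles of methane per mole, so each bottle could make roughly 208 micromoles, and the labelled set is about 83 micromoles behind. Dosing by weight without correcting for the heavier molecule would explain only about 7%. Leaks, absorption into butyl and temperature should affect both sets alike. A mass-selective measurement could undercount heavy methane, but pressure or ordinary gas chromatography would not, so I take the deficit as real.

The two chemicals differ in provenance as well as isotope. A 99% certificate leaves room for about 40 micrograms of other material per bottle, which cannot account for the missing carbon but could include an inhibitor. That remains possible, although it requires a potent contaminant for which there is no independent evidence.

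Carbon isotope effects are usually only a few percent per reaction, which at first seems too small. However, every substrate carbon is heavy here, and the label passes into the intermediates and the cells themselves. This community grows slowly on a very thin energy margin, and a small reduction in growth rate compounds over successive doublings. If most methane appears late in the incubation, a delay of a few weeks could leave one set at 55% while the other is finishing. A single endpoint cannot establish that, but neither does it show that the labelled cultures have stopped.

Harvesting now could leave nearly half the expensive substrate unconverted. Adding fresh inoculum or ordinary hexadecane would dilute the label, whereas waiting costs little, and 215 days was only ever the schedule for ordinary substrate.

The likeliest explanation is that heavy carbon has slowed the culture, though I am only moderately confident of that cause. Keep the labelled bottles sealed and incubating unchanged, measure methane every two to three weeks, and harvest when it levels off near the control yield. Expect additional weeks to a few months.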